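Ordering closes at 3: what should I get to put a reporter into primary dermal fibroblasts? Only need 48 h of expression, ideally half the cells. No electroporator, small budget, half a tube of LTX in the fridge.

Order ready-made reporter mRNA with modified nucleosides and the smallest Lipofectamine MessengerMAX. This usually reaches well over half of primary fibroblasts, and GFP lasts through 48 hours.

1. Plate early-passage cells to be 70 to 90% confluent.
2. Per well of a 24-well plate, complex 250 to 500 ng mRNA with 0.75 to 1.5 µL reagent in Opti-MEM, keeping everything RNase-free.
3. Change the medium after four to six hours if the cells look stressed, and check expression the next morning.

If the reporter has to be a plasmid, such as a promoter reporter, try your LTX first with 500 ng DNA, 0.5 µL PLUS reagent and 1 to 2.5 µL LTX per well. Compare 250 and 100 ng at the same LTX volume, without carrier DNA, since less plasmid may provoke less antiviral defense and give more positive cells, though that's uncertain in fibroblasts. Order PLUS if you have none, and expect fewer than half the cells, which is often enough for luciferase.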